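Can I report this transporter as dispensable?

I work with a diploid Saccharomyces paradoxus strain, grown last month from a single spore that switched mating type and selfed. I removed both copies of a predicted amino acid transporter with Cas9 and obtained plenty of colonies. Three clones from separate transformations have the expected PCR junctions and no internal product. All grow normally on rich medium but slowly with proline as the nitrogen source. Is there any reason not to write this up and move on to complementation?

Go ahead, and report the gene as dispensable on the media you tested.

Matching knockouts can mislead when the parent carries two different versions of each chromosome. Editing may then make a long stretch homozygous, and a harmful deletion may select for the cells in which that happened. Every clone can pass PCR while owing its survival or phenotype to this loss of heterozygosity. Such strains need a genome-wide comparison with their parent and control edits.

Your diploid, however, came from one spore that selfed. Its two chromosome sets are copies of a single haploid genome, so apart from the mating-type locus and the odd new mutation, it has no heterozygosity to lose. Mapping allele fractions for that purpose would tell you nothing.

Continue with the ordinary test of function. Put the gene, under its own promoter, back into each null, and grow these beside the parent and empty-vector nulls on proline. Rescue ties the defect to the deletion. Suppressors and aneuploidy remain possible, as in any knockout, but nothing you describe points to either.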